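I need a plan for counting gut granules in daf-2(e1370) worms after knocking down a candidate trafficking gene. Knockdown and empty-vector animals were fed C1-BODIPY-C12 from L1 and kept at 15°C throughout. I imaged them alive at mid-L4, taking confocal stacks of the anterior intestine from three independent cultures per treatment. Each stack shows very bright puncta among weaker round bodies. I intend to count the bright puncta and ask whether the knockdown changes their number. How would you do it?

Counting the bright puncta as gut granules is appropriate for these animals. That reading fails in newly formed daf-2 dauers, where the bright bodies labelled by this dye are mostly lipid droplets. Your worms carry daf-2, but they grew at 15°C and reached L4. They are late non-dauer larvae, in which gut granules label strongly and droplets weakly, so the standard analysis applies.

1. Use vulval morphology to select animals at the same point in L4. A knockdown can slow growth, and equal time on the plate may give unequal development.

2. Confirm that both treatments had the same dye concentration, laser power, gain and z-spacing. Check for saturation, which makes neighbouring puncta harder to separate.

3. Code the filenames so that you are blind to treatment. Outline the same region in each worm, such as the first two intestinal rings.

4. Subtract background in the same way throughout. Using the empty-vector images, choose a threshold that retains the intense puncta and excludes the weak bodies, then apply it unchanged to every stack.

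5. Segment in three dimensions so that a granule spanning several slices is counted once. Split touching objects, and compare a selection of masks with the raw images.

6. Record the count, the sampled volume and the intensity of the puncta for each worm. If knockdown animals are dimmer overall, check their feeding, because reduced dye uptake could push granules below your threshold.

7. Calculate granules per unit volume, summarise each culture, and compare treatments using the cultures as replicates. Puncta within a worm are not independent observations.

Report the result as the density of C1-BODIPY-C12-labelled gut granules in live mid-L4 larvae, and include the growth temperature and labelling schedule in your methods.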